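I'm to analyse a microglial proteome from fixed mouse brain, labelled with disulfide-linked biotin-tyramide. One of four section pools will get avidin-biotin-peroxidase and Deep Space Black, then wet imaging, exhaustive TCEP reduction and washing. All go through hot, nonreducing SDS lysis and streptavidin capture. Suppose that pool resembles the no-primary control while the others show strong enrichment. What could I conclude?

I'd be blaming processing for a missing signal, though readouts often outlast rough treatment. Coral algae reportedly still exclude a viability dye after formalin kills them. Likewise, ordinary tyramide-labelled sections remain usable replicates after this stain, probably because hot SDS unfolds avidin.

But that requires the biotin to stay anchored to protein. Mine hangs on a disulfide, which TCEP cuts, so unfolding avidin cannot restore capture.

The obvious reading would therefore be right: processing removed the tag, and the blank result says nothing about microglia. I'll exclude that pool, record why, and analyse the other three.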